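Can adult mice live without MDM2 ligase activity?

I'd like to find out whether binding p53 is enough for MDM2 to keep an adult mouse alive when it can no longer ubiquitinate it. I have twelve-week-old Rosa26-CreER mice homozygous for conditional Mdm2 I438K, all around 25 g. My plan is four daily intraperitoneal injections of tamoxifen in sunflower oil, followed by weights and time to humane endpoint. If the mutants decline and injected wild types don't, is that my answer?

No. Expect those injections to cause gut damage and weight loss to humane endpoints in mutants only. Yet the same doses under the skin switch Mdm2 efficiently and raise p53 without that injury, so adults can survive losing this activity. Your wild types lack the mutation and cannot tell you whether it kills alone or together with the procedure. With any similar allele, sickness after intraperitoneal dosing calls for comparing routes in mutants before claiming lethality. For yours, inject subcutaneously: 3 mg on day 1, then 2 mg daily through day 4.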